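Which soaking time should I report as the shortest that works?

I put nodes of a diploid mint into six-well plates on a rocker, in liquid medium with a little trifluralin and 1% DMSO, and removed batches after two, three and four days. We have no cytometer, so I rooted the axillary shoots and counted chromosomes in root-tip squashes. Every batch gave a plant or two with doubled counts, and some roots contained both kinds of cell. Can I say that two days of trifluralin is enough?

Best answer: You cannot say that yet. All your batches were rocked in liquid containing DMSO, and that handling can produce tetraploids and mixoploids without trifluralin, even from diploid axillary buds. A squash shows that a cell has doubled, but it cannot show why. Comparing times will not settle it either, because a longer soak increases the handling along with the drug exposure.

Repeat the series with a drug-free partner for every time you want to judge.

1. Allocate nodes of the same clone to wells with and without trifluralin. Keep the 1% DMSO, rocking, transfers and rooting identical, and run them together. Check untouched stock for existing mixoploidy too.
2. Give both groups equal numbers. If none of n control plants has doubled, the 95% upper limit is about 3/n, so you need around 60 scored plants to exclude a 5% background.
3. Root one shoot per surviving node and count chromosomes in the controls too, examining the same numbers of roots and cells. This is the essential step, since healthy growth does not establish diploidy. List tetraploids, mixoploids and octoploids separately, remembering that roots may not represent every layer of a shoot.
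4. Divide tetraploids by starting nodes, and also by survivors. At each time, subtract the control yield from the treated yield, give a confidence interval and apply Fisher's exact test. Compare deaths in the same way.
5. If the groups are close, try several concentrations. A yield that climbs with dose supports a drug effect, and a plateau well above the control may just be saturation.

Evidence on drug-free doubling is thin, and your mint may show none, which is why you must measure it. For now, write that doubled plants were recovered after each soak and that trifluralin's contribution is unknown.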